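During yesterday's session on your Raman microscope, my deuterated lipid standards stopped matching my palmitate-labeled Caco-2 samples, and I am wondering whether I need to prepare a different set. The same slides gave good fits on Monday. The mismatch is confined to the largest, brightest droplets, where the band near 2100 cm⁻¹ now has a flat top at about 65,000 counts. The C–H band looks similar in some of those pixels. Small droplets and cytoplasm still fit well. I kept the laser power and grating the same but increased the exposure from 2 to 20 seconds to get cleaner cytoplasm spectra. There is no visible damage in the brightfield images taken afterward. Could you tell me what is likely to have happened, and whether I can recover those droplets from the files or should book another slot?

You have almost certainly saturated the detector, so there is no need for new standards. A 16-bit readout stops at 65,535 counts, and the tenfold longer exposure pushed your strongest bands past that limit. Clipped peaks no longer have the shape of the standards, while the weaker spectra still fit.

The lost peak heights cannot be restored, but some of the data should be usable:

- Flag any spectrum that approaches the ceiling, say above 60,000 counts, in the raw files before baseline subtraction or normalization. The flagged pixels should coincide with the poor fits, which would confirm the diagnosis.
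- Where only C–H is clipped, you can still fit the C–D shape, but cannot use C–H for ratios or normalization.
- Where just a few C–D channels are clipped, mask them and their neighbors and fit the rest. Test this by applying the same mask to intact droplet spectra. It may give reasonable amounts, but will be unreliable for peak width or lipid order.
- Unclipped droplet edges may also be usable, although they include more cytoplasm and may not represent the center.

If the large droplets matter to your conclusions, book a short slot, since dropping them would bias the results toward small or weakly labeled droplets. Check Monday's files first in case they already cover what you need.

Use the same slides and take ten accumulations of 2 seconds each. That collects the same light without saturating any one readout, at the cost of some extra read noise. Test the brightest droplet first, and shorten the exposure if its tallest band, including C–H, exceeds about 45,000 raw counts per frame. Comparing the first and last frames will also reveal any laser-induced change that brightfield would miss.

If the cytoplasm is still too noisy, map each field at 2 seconds for droplets and then at 20 seconds for cytoplasm, and compare them in dark-subtracted counts per second.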